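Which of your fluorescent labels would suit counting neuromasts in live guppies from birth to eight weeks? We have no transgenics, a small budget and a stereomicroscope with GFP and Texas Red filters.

I'd use DASPEI, which is cheap and needs no transgenics.

- Bathe fish in 0.005% DASPEI in tank water for 15 to 20 minutes in the dark, then rinse twice.
- Anaesthetise in buffered MS-222, starting around 100 mg/L, and photograph within 20 minutes, before the signal fades.
- Use your GFP filter. A long-pass set shows bright yellow dots, while a band-pass set needs longer exposures.

If the signal is weak, try FM1-43 at 3 µM for about a minute, which is crisper but costs more. FM4-64 is the option for your Texas Red set if green autofluorescence is troublesome. Take an unstained photograph first, especially as males colour up, so that you don't count pigment cells as neuromasts.

Repeated DASPEI may label unreliably in sticklebacks, though this is unsettled and may not apply to guppies. If you restain weekly, check counts against a few size-matched siblings stained for the first time.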